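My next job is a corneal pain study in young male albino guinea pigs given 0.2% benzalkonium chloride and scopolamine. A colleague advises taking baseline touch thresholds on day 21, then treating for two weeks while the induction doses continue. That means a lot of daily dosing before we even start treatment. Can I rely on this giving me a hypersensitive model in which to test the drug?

Yes, this works in practice. These animals are hypersensitive by day 21 and stay so through day 35. If I started after a week or two, I would risk a baseline from the swollen, sometimes ulcerated, nearly numb corneas seen around day 10. I cannot call the schedule the best possible, since it has not been compared with other start days or stopping induction. With veterinary monitoring and humane endpoints arranged, I will dose as welfare allows, confirm hypersensitivity and largely healed ulcers on day 21, and keep inducing throughout treatment.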